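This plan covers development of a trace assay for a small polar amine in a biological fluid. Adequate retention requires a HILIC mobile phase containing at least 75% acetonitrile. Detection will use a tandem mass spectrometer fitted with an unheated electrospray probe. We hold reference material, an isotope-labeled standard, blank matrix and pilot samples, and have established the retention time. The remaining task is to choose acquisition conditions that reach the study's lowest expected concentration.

The precursor will be chosen from full scans acquired through the column under the intended conditions. Tuning on [M+H]⁺ alone is insufficient, because higher nebulizing gas and LC flow can transfer nearly all its signal to the acetonitrile adduct, 41 m/z units above it. One transition would make this look like poor ionization. Flow injection can also overstate the protonated share.

1. We will vary both flows, recording each ion's absolute intensity and R, the intensity of [M+H]⁺ divided by that of the adduct.
2. If R stays well below 1 with strong drying, the adduct will be the preferred precursor. Any fallback method on [M+H]⁺ will use lower flows.
3. We will select skeletal fragments, which are more selective than solvent loss, fix the source settings and calibrate on area ratios to the labeled standard's matching ion.
4. Where both precursors are measurable, we will compare slopes, matrix factors and pilot concentrations.
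5. At the required limit, accuracy must be within ±20% and CV no greater than 20%.

Support for adduct quantification under these conditions is narrow, so [M+H]⁺ will be retained if it performs better in matrix.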